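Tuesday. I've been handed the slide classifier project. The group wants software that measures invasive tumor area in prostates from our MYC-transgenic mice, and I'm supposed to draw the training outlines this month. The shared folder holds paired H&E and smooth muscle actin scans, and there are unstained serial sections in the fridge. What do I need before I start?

The software will inherit my labels. If I outline everything lacking actin, I'll teach it that cribriform in situ lesions are cancer, since they often lose their muscle but hold on to basal cells. So I need p63 on those spare sections first. I'll label definite carcinoma only where glands infiltrate and p63 is wholly absent on two levels.

I can't rank by ugly nuclei either. Microinvasive buds emerge from cribriform glands looking quieter than ordinary intraepithelial neoplasia. I'll hunt along those borders and give the buds their own class.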